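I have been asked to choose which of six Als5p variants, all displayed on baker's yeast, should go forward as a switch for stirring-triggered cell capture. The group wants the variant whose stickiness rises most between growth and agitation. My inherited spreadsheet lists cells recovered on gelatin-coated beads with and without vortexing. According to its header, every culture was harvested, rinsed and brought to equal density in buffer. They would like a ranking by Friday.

These numbers come from cells that were pelleted and resuspended before anyone split them into two treatments. That handling alone can push Als5p binding toward double its culture level. My denominators may therefore be inflated, and the most easily triggered variant could look the least switchable. I cannot assume a common correction, since little is known beyond one strain and spin setting.

What I need most is a never-centrifuged denominator. I will regrow the variants in buffered medium, check density on throwaway aliquots, and pipette culture slowly into the assay tubes. Bead incubation stays at 170 rpm for ten minutes, because longer shaking also activates cells.

Each variant gets untouched (U), spun and resuspended (S), and spun, resuspended and vortexed samples (V, one minute at 2,500 rpm), all in growth medium, in triplicate from two cultures. I will rank by V/U. The spreadsheet approximates only V/S, which omits the factor S/U.

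If the group insists on buffer, a mock transfer in the culture's own medium must first reproduce U.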